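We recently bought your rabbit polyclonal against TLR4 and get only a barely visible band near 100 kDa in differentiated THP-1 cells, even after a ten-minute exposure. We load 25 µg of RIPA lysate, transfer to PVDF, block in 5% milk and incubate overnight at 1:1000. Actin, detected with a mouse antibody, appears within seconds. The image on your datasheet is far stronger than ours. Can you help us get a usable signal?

The likeliest explanation is that little TLR4 is reaching the membrane. It is scarce in THP-1 cells and transfers less readily than actin. Your band is plausible, as TLR4 runs at about 95 to 130 kDa depending on glycosylation. However, your mouse actin antibody doesn't test the anti-rabbit secondary, so check that first. Spot 1 µl of our antibody, diluted 1:100, onto nitrocellulose, let it dry, block, and add secondary and substrate. If the spot isn't strong within seconds, replace the secondary and make sure its buffer is free of azide, which inhibits HRP.

For the next blot, extract in RIPA with protease inhibitors for 30 minutes on ice and sonicate briefly before clearing. Heat in reducing sample buffer at 70 °C for ten minutes, since boiling can aggregate membrane proteins, and load 50 µg on an 8% gel. To check whether heat is costing you signal, run an aliquot left at room temperature for 15 minutes alongside. Wet transfer overnight at 30 V in the cold with 10% methanol. Ponceau staining of the membrane and Coomassie staining of the gel will show whether proteins around 100 kDa have moved across.

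Try the primary at 1:500 overnight at 4 °C, comparing 5% BSA with milk on duplicate strips, as milk weakens the signal with some antibodies. Use the secondary at about 1:5000 and switch to a high-sensitivity ECL substrate, which often gives the largest gain.

If possible, include the sample type shown on the datasheet. A strong band there with a weak one in your cells points to lower expression, which can vary with PMA treatment and resting time. In that case, a crude membrane fraction will enrich TLR4. Before relying on the band, confirm that it drops in knockdown or knockout cells, since greater sensitivity also brings up nonspecific bands.

If the positive control is also weak with a working secondary, the vial may be at fault. Please send us the lot number, order details and blot images so that we can look into a replacement.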